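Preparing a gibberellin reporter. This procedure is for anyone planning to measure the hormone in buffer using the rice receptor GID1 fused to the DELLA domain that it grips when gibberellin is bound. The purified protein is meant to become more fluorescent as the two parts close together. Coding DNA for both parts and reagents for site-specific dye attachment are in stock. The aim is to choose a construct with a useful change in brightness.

1. Build both domain orders, each with one N-terminal ATTO520 and a short flexible spacer. Order matters in rapamycin sensors, where tryptophan-rich FRB works better ahead of FKBP12. Treat your more tryptophan-rich domain first as the starting candidate, though that preference is not established for other pairs.
2. Leave the linker unlabelled. A second dye there lowers the FRB-FKBP12 response, even though double labelling can aid antibody sensors.
3. Read both proteins side by side at equal concentration, with saturating gibberellin and with solvent alone, so the comparison is fair.
4. Adopt whichever gives the higher hormone-to-solvent fluorescence ratio.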